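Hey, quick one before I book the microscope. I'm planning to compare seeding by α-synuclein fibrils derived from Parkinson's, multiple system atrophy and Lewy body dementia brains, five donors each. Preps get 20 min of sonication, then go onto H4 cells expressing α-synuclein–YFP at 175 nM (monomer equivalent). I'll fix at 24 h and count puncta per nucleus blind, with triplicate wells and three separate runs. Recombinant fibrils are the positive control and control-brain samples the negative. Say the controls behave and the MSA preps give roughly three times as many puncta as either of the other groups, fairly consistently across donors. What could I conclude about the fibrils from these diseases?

I'll picture this as an H4 cell. In the first minutes, fibril fragments reach my surface, and over the next hours I take them into endosomes. A few escape into my cytosol, where their ends recruit my α-synuclein–YFP. By 24 hours, some have grown into visible puncta. Since the fibrils carry no YFP, what lights up is my own protein being recruited, and fixation catches that while it is still under way.

What I encounter is particles, so I wonder whether sonication has simply made more of them from the MSA material. At equal mass and similar width, explaining a threefold difference by number alone would need fragments about a third as long, or somewhat less of a difference if shorter ones also enter more easily. But twenty minutes of effective sonication tends to push fibrils toward a limiting length, roughly tens of nanometres, narrowing the differences between preps. Some difference may remain, but I doubt it would supply the whole effect across five donors. Breaking more readily under identical treatment would also itself be a property of the fibrils.

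Could I be dying or detaching before I'm counted? To create this result, the Parkinson's and Lewy body dementia preps would have to remove about two thirds of the puncta through selective loss of seeded cells. That seems unlikely after one day at 175 nM, and the nuclear counts would flag any substantial loss.

So I would conclude that the MSA-derived fibrils seed more efficiently per unit of α-synuclein, giving about three times as many puncta in this assay, which supports their being a distinct strain. The count doesn't separate fragmentation, uptake and templating, or show that the other two groups are structurally alike. I'd book the microscope and keep some sonicated material for electron microscopy if you later want to compare potency per particle.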